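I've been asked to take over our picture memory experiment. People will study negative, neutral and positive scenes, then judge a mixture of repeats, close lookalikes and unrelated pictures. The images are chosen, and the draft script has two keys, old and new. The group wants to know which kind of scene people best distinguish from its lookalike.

What would make me press "new" for a lookalike? I might remember the original and catch the difference, or I might never think of the original. One key records both, so forgetting would earn credit. Confidence ratings won't help, since I could feel certain either way.

I need a third key, "similar." For each person and category, I'll subtract its rate for unrelated pictures from its rate for lookalikes, then compare categories on that. Scoring "new" instead could flip the order of emotional and neutral scenes, so I'll change the script before anyone is tested.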